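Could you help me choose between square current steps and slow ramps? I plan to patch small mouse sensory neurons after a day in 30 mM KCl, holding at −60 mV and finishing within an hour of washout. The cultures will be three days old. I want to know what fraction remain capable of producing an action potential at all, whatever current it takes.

The obvious concern is recovery in normal solution, but recording within the hour leaves little time for that.

What catches my eye is the pass-or-fail endpoint, since anything that can pass on a little residual activity may be badly impaired and still look intact. A bacterial kinase mutant, for instance, can lose much of its activity and still control a reporter gene normally. Your neurons may well do something comparable. After this treatment, many fail to fire on a ramp yet spike once to a step, probably because its sharp onset gets ahead of sodium channel inactivation.

That would matter if you were measuring how excitable they are. You are asking whether they can spike at all, and a weakened cell that fires once is a true yes. No hidden deficit could change that answer, whereas a silent ramp would leave it open.

Use steps. Apply 1 s pulses in 10 pA increments, stop at the first clear action potential, and report the fraction of cells able to fire.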